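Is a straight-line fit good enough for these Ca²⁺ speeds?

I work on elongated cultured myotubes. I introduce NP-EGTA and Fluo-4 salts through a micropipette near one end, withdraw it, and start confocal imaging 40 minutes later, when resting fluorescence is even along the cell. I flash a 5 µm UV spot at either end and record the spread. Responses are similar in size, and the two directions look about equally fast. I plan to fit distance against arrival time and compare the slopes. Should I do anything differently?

Your plan is sound, and you can use the recordings you have.

Loading through a pipette causes trouble when the cell stays in whole-cell mode during the measurement. Native buffers wash out, and the pipette keeps delivering unphotolyzed NP-EGTA, which binds Ca²⁺. That probably creates a sink, slowing the signal and making one direction look favored. In that situation you would switch to AM esters in unpatched cells.

You withdrew your pipette long before imaging. There is no reservoir attached to either end, so there is no reason to change your loading. Proceed as follows.

1. Subtract the background, then average the preflash frames to obtain F₀ for each pixel.
2. Calculate (F − F₀)/F₀ and display it against position along the cell and time.
3. Inspect the tops of the traces. Plateaus that last longer in bigger responses suggest a saturated indicator, so repeat any such recordings with a weaker flash.
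4. At each position, find when the signal reaches half of its own peak.
5. Plot distance from the flash against that time and fit a line. Its slope is your speed estimate. Use the same distance range in both directions, because diffusive spread does not keep a constant speed.
6. Compare the two slopes within each myotube, keeping amplitudes similar, and report the mean difference across cells with a confidence interval.
7. Check where the spatial maximum lies. Passive diffusion should leave it at the flash site, while a late peak elsewhere points to release from stores.

Describe the results as apparent speeds under your loading conditions, since any cage and dye add some buffering. If the directions agree, the confidence interval tells readers how large a difference could have gone undetected.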